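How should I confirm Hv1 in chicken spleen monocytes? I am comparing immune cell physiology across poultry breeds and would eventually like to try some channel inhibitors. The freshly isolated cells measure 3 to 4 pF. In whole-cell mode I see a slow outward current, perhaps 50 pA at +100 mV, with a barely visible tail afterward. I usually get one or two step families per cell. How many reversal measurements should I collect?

Base the identification on how activation follows external pH, and stop requiring reversal in each cell. Switch the bath from 7.4 through 6.4, 6.2 and 5.7, then back. Hv1 current should diminish reversibly as threshold moves positive by roughly 40 mV per unit. Your tails are so slight that residual leak shifts their reversal toward zero, and more repeats will not remove that bias.

To follow the response, use pipette pH 6.2, heavy buffering and impermeant ions. Hold at −80 mV and sweep from −60 to +150 mV in two seconds, once every 10–15 seconds. Fit a straight line to each sweep between −60 and −30 mV, subtract it across all voltages, and average a few stable readings near +145 mV. Keep recordings with steady leak and baseline and a signal comfortably above subtraction error.

Express inhibitor effects as plateau current over baseline, with time-matched vehicle controls, remembering that gating changes can imitate block. End with 200 µM ClGBI as supporting evidence. These are mouse-derived settings, so verify that your fitting window is linear and precedes activation.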